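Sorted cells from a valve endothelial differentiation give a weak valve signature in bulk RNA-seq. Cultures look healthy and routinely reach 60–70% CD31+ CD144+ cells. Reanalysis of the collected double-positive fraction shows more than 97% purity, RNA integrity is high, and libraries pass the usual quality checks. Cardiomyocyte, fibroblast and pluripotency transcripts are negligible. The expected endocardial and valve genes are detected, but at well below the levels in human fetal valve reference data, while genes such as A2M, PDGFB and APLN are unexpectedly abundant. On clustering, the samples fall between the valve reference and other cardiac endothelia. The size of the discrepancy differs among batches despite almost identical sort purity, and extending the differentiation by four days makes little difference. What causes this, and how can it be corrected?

Most likely you are sequencing a mixture of endothelial subtypes, which adding LEPR and CLDN5 to the sort can help separate. CD31 and CD144 label valve, chamber endocardial and vascular cells alike, so 97% purity only establishes that they are endothelial. A2M, PDGFB and APLN suggest a vascular or coronary-like population, and a varying share of it would explain both the diluted signature and the batch differences.

Less likely, the cells are uniformly but incompletely specified, or lack the flow and myocardial signals that fetal valves receive. Bulk RNA-seq cannot reliably separate these, so I would proceed as follows:

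1. Examine individual cells from a strong and a weak batch. Run flow cytometry for LEPR (endocardial, including valve) and CLDN5 (vascular), or combine nuclear NFATC1 staining with RNA in situ hybridisation for WNT9B and APLN. Separate populations indicate a mixture, while uniformly intermediate cells suggest incomplete specification. Single-cell RNA-seq is more definitive and also identifies sorting markers.

2. If it is a mixture, sort live CD144+ LEPR+ CLDN5− cells, keeping CLDN5+ cells for comparison. Use antibodies against extracellular epitopes, fluorescence-minus-one controls and a vascular positive control, since many CLDN5 antibodies miss live cells. The gate retains chamber endocardium and isn't established across lines, so check by qPCR on both fractions that it enriches ADGRG6 and valve genes and depletes A2M and PDGFB. An NKX2-5 or NFATC1 reporter can also enrich the endocardial lineage. Avoid selecting on NPR3, which marks chamber endocardium and would discard valve cells.

3. If valve cells are scarce or poorly specified, adjust the early patterning, since extra days will not redirect fate. High VEGF-A favours vascular endothelium, so compare your current dose with a quarter dose and none during endocardial induction, with BMP10 at around 10 ng/ml and FGF2 at around 50 ng/ml. Judge by valve cell yield, even if the CD31 percentage falls.

4. If the cells are endocardial but valve genes stay low, try 24 to 48 hours of shear, ramped to about 10 dyn/cm², since KLF2 and WNT9B respond to flow.

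Record each future batch's CLDN5+ fraction, and screen with a small valve and vascular qPCR panel before sequencing. If the mixture persists, use single-cell data to compare only the valve-like cluster with the fetal reference.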